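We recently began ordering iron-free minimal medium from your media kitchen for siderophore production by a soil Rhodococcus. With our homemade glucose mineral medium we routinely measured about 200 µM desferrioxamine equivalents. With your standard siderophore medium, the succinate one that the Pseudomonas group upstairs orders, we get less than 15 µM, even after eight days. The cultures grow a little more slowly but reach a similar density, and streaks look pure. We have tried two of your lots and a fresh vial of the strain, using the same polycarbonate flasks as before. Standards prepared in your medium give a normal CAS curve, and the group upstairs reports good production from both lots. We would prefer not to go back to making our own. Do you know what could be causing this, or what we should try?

The likeliest cause is the switch from glucose to succinate, which suits Pseudomonas but can support Rhodococcus growth without much siderophore production. Consuming succinate also pushes the pH towards 8.5 or above, where catechol-containing siderophores degrade, so check a spent culture first. Less likely, your strain misses a supplement from your recipe or is repressed by trace iron that Pseudomonas tolerates.

Compare your old medium with ours as supplied, ours with glucose replacing succinate, and ours held near pH 7, measuring pH and CAS daily. Recovery with pH control implicates alkalinity, while recovery only with glucose implicates the carbon source. If only yours works, compare phosphate, trace elements and vitamins.

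Send us your recipe too, so we can look at making it for you, with the glucose sterilized separately.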